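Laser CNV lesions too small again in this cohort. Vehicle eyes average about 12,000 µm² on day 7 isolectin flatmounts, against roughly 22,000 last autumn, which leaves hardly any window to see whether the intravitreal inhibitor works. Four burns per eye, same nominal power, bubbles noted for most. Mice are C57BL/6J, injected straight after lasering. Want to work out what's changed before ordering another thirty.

My best bet is less energy reaching Bruch's membrane, since nominal power says little about delivered power. I'll first replot both cohorts by lesion, operator and session. A uniform drop suggests a systematic change, while an extra cluster of tiny lesions suggests failed ruptures.

1. Laser delivery may have drifted. I'll meter the output, clean the optics, inspect the fibre and confirm spot size and duration. Weak bubbles at normal output would implicate focus or lens clouding, so I'd keep corneas wet and laser promptly.
2. The injection may be suppressing lesions. I'll compare vehicle, volume and operator with autumn's records, including whether those eyes were injected at all, and keep to 1 µl or less.
3. The mice may differ. I'll match age, sex and supplier, since younger animals tend to make smaller lesions.
4. The measurement may have shifted. Remeasuring autumn's images blind tests the analysis, and I'll check pixel calibration and isolectin lot too.

Unless remeasuring explains it, I'll pilot six mice, three at current power and three about 25% higher, with vehicle in one eye and the other uninjected. I'll exclude burns with no bubble or substantial haemorrhage.

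If lesions stay small but consistent, I'll test aflibercept as a positive control. Clear suppression would mean 12,000 µm² is workable, and I can size the order from the per-eye variance.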